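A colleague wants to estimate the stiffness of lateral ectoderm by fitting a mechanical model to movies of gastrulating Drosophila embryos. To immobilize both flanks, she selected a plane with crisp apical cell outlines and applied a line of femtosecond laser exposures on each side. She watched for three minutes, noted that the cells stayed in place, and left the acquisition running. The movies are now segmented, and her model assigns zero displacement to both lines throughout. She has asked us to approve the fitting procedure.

The fit should wait until the zero-displacement assumption has been checked. Crisp outlines suggest that she may have focused inside the cells. Cauterizing 2–5 μm under the tissue surface produces a temporary restraint, which holds initially and then detaches. An anchor that survives invagination requires focusing where the epithelium touches the vitelline membrane.

Her three-minute check cannot tell which she made. The lateral ectoderm starts its ventral shift of roughly 35 μm only about six minutes after ventral cells have lost a fifth of their apical area. If a line later slips while the model holds it fixed, the fit will explain sliding as deformation and distort the stiffness.

She should handle the existing movies as follows.

1. Generate kymographs across both lines, covering all of invagination.
2. Mark any frame where treated cells resume ventral travel, separately for left and right. Losing one side can be enough for delayed invagination.
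3. Impose zero displacement only before that frame. Then free that boundary or stop fitting.

For new embryos, she should fix the depth before adjusting anything else.

1. Fill the back aperture of a 1.1 NA water objective with the 1,030 nm, 50 MHz beam. Start with about 200 mW there and 40 ms exposures, recalibrating if her optics differ.
2. Target the apical surface immediately against the membrane.
3. Make one anterior–posterior row on each ventrolateral or mid-lateral flank, adjusting focus along the curvature. Each 150 μm takes around 12–20 seconds.
4. Run the same kymograph check, since pulled tissue can tear from a properly made anchor. With both rows intact, she should expect constriction without internalization.

No calibration links depth to holding time, and the depth rule rests on bench experience. Release times must therefore come from each movie, and no common cutoff should be assumed.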